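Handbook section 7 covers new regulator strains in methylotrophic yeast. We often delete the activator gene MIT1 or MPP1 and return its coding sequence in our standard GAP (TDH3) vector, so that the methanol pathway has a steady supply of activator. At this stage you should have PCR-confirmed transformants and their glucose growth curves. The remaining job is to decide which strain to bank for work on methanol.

Do not bank a strain on its glucose growth. Methanol sharply induces the native activator gene, while GAP-driven supply can fall. With one copy, expect weak target expression and slow methanol growth in Komagataella phaffii, or no growth in Candida boidinii.

1. Build verified one-, two- and three-copy strains and a native-promoter complement. Dosage matters most, and evidence is too limited to prescribe it.
2. Measure activator, alcohol oxidase, DAS and FLD1 transcripts before the methanol shift and hourly for four hours, because an early lead can vanish. Normalize to ACT1 and calibrate everything to the glucose-grown complement.
3. Compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol, because extra copies can rescue growth without restoring the concentration response.
4. Follow growth and supernatant formaldehyde for several days, since persistence suggests pathway imbalance. Mix samples 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards.
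5. Bank the lowest dosage matching the complement's growth and clearance, because excess can also harm. Keep the native promoter if concentration responsiveness matters.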